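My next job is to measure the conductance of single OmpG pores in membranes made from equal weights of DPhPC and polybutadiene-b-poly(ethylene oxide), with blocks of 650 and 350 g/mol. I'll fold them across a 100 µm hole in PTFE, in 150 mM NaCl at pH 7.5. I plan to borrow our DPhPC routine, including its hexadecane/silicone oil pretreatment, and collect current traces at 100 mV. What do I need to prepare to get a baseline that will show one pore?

I need a different pretreatment. Our mixed oil seals pure DPhPC, but this blend leaks with it, and I could easily end up blaming the polymer. I'll make 4% v/v hexadecane in pentane, with no silicone oil, which seals the hybrid well enough for single pores.

The silicone might be responsible, or the mixture might supply too little hexadecane. That is unsettled, but the new solution covers both possibilities.

I'll take a fresh film and a cleaned chamber, since good DPhPC seals don't show that ours are free of silicone. Traces may be harmless, but the precaution costs little. One drop goes on the aperture, and after about two minutes of evaporation I'll fold the bilayer from the blend at 5 mg/mL in pentane.

Before adding OmpG, I want a leak below roughly 10 pA at 100 mV, and a capacitance that excludes an oil plug. If it leaks, I'll retry with another film and a recleaned chamber, alongside a DPhPC control. My first task is to mix the 4% hexadecane.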